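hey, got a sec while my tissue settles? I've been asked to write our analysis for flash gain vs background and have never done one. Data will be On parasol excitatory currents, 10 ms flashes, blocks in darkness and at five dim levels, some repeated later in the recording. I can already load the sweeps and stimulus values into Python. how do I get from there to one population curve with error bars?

Get one gain per block, normalize within each cell, then average across cells.

For each block, drop sweeps taken while gain was still settling, subtract the mean of the 200 ms or so before each flash, and average by flash strength. Measure the inward response in a short window around the average's peak, then divide by flash strength to get pA per R*/rod. If your stimulus values are rates, multiply by 0.01 s first. On backgrounds, use only flashes in the linear range, where doubling strength doubles the response. Integrated charge is a good alternative, but also reflects changing response duration.

In darkness, a nonlinearity suppresses weak responses by an amount that depends on light history, so later dark blocks can differ even in a stable cell. Take dark gain only from before any background, and report its flash strength.

Before pooling background repeats, plot gain against recording time. Combine those that agree, and set a consistent drift cutoff, perhaps 20 to 30%, on a repeated background, ideally near 0.05 R*/rod/s. Divide each cell's gains by its gain there, then fit G = Gmax/(1 + I/I0) using scipy.optimize.curve_fit, preferably on log gain. Here I0 is the background that halves gain. Fit the backgrounds only and leave Gmax free, since dark gain sits slightly below the peak. Free the exponent if the fit misses systematically.

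At each background, plot the mean and SEM of log normalized gain across cells against log background, with individual cells faintly behind. Count each cell once, however many blocks it has. Darkness goes left of an axis break. The reference background has no error bar, since it is one by definition. Report the geometric mean I0 with a confidence interval bootstrapped across cells.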